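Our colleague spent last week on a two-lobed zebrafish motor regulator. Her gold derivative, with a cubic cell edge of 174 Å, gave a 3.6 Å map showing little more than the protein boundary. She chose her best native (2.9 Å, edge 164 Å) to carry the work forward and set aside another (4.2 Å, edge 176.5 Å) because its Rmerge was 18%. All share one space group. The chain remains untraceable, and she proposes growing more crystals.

Average the derivative's density with the set-aside native first, because its cell is closest. Judge that set by I/σ and Rpim, since multiplicity inflates Rmerge. The chosen native shrank almost 6%, possibly twisting the lobes beyond what a single averaging operator can fit. She should mask provisional helices, refine from near identity, and then run molecular replacement against the 2.9 Å data with each lobe's improved density separately. Lobe movement is unproven and this strategy is lightly tested, so she should look for clearer helices before continuing.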